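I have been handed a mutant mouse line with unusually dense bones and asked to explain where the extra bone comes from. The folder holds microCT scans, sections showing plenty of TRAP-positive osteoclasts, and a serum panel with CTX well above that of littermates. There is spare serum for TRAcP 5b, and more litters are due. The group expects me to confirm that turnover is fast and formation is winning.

Before agreeing, I need to know whether these osteoclasts work. CTX can be two to three times normal when they barely resorb, probably because the enlarged bone surface carries so many of them. Could I divide by TRAcP 5b? A trafficking defect may reduce TRAP secretion too, so that ratio is unproven and only supporting evidence. I need to measure resorption directly, as I would for every such line.

First I'll check the marrow space on the scans. If bone fills it, I'll take precursors from the spleens of both mutants and littermates, about six of each. I should harvest early, since severe mutants may die by three to four weeks.

I'll seed one million splenocytes per well in 24-well plates with 25 ng/ml M-CSF and 50 ng/ml RANKL, feeding every other day for seven days on a mineral coating. That tests only mineral dissolution, so I'll also run longer cultures on bone slices and measure medium CTX for collagen digestion.

Next I'll count multinucleated TRAP-positive cells in parallel wells, strip the assay wells with 10% bleach, and measure resorbed area. For each mouse I'll divide resorption by osteoclast count, then calculate the mutant/wild-type ratio and its confidence interval. My margin must be chosen beforehand from wild-type variability.

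If osteoclasts form and the interval lies below the margin, resorption is defective, whatever the serum says. Rudimentary ruffled borders would back that up. If it lies above the margin on bone, the cells are intrinsically functional, although they might still fail inside the animal. I would need positive evidence, such as calcein labeling, before crediting formation. An interval spanning the margin means more mice, and poor osteoclast formation means a differentiation problem.

Finally, if I see thick osteoid or cupped metaphyses, I'll check serum calcium, parathyroid hormone and gastric pH, because impaired stomach acid secretion can add rickets.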